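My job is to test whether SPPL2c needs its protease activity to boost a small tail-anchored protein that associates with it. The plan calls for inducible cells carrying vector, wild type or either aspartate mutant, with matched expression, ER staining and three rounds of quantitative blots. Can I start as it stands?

Everything rests on substitutions whose other consequences go unmeasured. If a residue serves two functions, I'll remove both and overrate the one I had in mind. That is the trouble with the equine viral protein Rev: a mutation meant to stop self-association also disrupts its nuclear localization, so failed RNA export exaggerates the need for self-association.

My staining covers location, but nothing covers binding. These aspartates can also help grip and protect an uncleaved partner. Both mutants could therefore let my target decay, and I'd mistake their agreement for proof of proteolysis.

I need an inactive enzyme that still has both aspartates. I'll add a PAL-motif mutant, check its expression and location, and test every construct on a known substrate. I'll also co-immunoprecipitate, correcting for target recovered. If PAL keeps the boost, cleavage is unnecessary. I'll favor proteolysis only if all the inactive mutants lose the boost while still binding.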